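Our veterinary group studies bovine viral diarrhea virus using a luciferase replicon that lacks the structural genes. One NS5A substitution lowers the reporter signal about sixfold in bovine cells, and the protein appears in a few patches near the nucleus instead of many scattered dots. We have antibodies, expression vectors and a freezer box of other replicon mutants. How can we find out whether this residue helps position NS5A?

The standard move is to image the proteins expressed from a plasmid, but localization without replication need not predict localization during it. Keep that as a complement, and verify either result in replicons.

Search your freezer box for two mutants in functionally separate regions that are also down about sixfold. They will show what weak replication alone does to the staining. Verify the match at fixation by dividing luciferase by an early reading, taken before replication begins, and expressing that ratio relative to wild type. Viral protein should fall similarly too.

Stain these controls, your mutant, wild type and a polymerase-dead background sample together. Pick positive cells at random, and record punctum number separately from each punctum's shortest distance to the nuclear edge. Compare per-cell summaries over independent experiments.

Patches unique to your mutant argue for an effect beyond reduced replication, whereas shared patches leave that unproven. This reasoning comes from hepatitis C, where labs have had mixed results, so run a time course to check the timing and the pattern in bovine cells.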